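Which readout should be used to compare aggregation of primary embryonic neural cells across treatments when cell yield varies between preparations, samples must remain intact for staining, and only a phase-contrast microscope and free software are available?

Use aggregate size, measured as projected area from phase-contrast images in Fiji and reported as equivalent diameter. It is non-destructive, so the same samples can be stained afterwards. Size can depend on seeding density, so let yield determine the number of wells you set up. Crowded quail enteric neural cells, for example, tend to make smaller, more numerous aggregates, which could be mistaken for weaker adhesion. Other cells may differ, so try a few densities first.

1. Seed the same viable cell concentration and volume in every well, for example 0.3 million per ml in 0.5 ml in a non-adherent 24-well plate. Keep rotation speed constant and include controls in every preparation.
2. Photograph five or more predetermined fields per well at a fixed time, such as 20 hours, along with a stage micrometer. Tap the plate first to separate touching aggregates.
3. Apply a variance filter, threshold, fill holes and run Analyze Particles, excluding single cells with a fixed size cutoff. Check the outlines, since phase halos inflate them.
4. Take the median of at least 100 aggregates per well and divide by that preparation's control value. Use at least three independent preparations as your replicates.

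Record aggregate number too, as fewer, larger aggregates at the same seeding density suggest merging. If you mainly care about early adhesion, the percentage fall in particle count over the first 30 to 60 minutes is better, and it normalises each well to its own starting count.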